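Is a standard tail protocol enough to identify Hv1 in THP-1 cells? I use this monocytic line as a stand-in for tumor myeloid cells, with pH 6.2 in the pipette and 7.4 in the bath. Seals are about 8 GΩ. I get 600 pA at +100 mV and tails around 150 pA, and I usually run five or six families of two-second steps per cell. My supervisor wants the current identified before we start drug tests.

The usual approach is to measure tail reversal at several pH gradients, and its weakness is that leak pulls tiny tails toward zero reversal. That matters in fragile, tumor-sorted monocytic cells giving under about 100 pA, where leak-corrected ramps work better. Your 150 pA tails dwarf the roughly 9 pA of leak near −70 mV, and your cells tolerate long steps. Go ahead as usual. Activate the current, find where the tails change sign, and repeat at two more bath pH values. A shift approaching −59 mV per unit supports proton selectivity.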